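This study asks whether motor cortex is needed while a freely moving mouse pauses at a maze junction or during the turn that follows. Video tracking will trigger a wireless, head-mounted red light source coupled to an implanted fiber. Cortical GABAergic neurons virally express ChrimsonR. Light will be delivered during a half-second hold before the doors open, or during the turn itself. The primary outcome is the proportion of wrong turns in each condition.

The conventional analysis treats the device's on-time as the period of silencing, typically with a 40 Hz train. However, fast trains can leave cortex inhibited after the doors open, making a turning deficit look like a planning deficit. Precise triggering does not shorten circuit recovery.

We will therefore define the silenced period from spikes. Awake, expression-matched mice will undergo optrode recording with the same light source at 5, 10, 20 and 40 Hz, using 2 ms pulses at 2 mW and about 20 half-second trains per setting. For inhibited units, suppression will equal one minus the ratio of train firing to baseline firing. We will also quantify spikes between pulses, rebound and recovery time.

Behavioral testing will use the slowest train giving nearly total suppression, provided recovery occupies little of the turn. Our initial candidate is 10 Hz, which has limited support and needs verification on this hardware. If no rate qualifies, we will adjust power and pulse width. Interleaved illumination between runs should leave choices unchanged, but will not count as proof against spillover.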